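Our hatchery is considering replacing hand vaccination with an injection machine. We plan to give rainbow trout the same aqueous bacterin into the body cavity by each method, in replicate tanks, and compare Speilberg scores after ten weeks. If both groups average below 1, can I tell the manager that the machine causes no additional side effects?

You could say that both methods left minimal adhesions at ten weeks. That scale was developed for salmon and counts pigment only at grades 5–6. Trout can form pigment with no adhesions, and aqueous bacterin is enough to cause it. Your machine could mark many more fish and still tie with hand injection.

The most useful change is to give pigment its own score. I would run the comparison this way.

1. Add uninjected fish and a buffer group for each injection method, because the injection itself can cause spots.
2. Sample at about three weeks as well as ten, assuming water near 15 °C. Early reactions may clear.
3. Weigh, measure and check for distension. Open along the belly, away from the puncture, and record fluid and leftover vaccine separately. A fluid-filled fish can score low on every scale.
4. Keep Speilberg, but also grade pigment and adhesions independently: 0 for none, 1 for single, 2 for moderate and 3 for extensive. Search the fat beneath the puncture.
5. Fix that site with its fat, along with anterior kidney, spleen, liver and heart, however normal they look. Use hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue for fibrin, which turns red. Judge the slides against same-day controls, which can also contain fibrin.
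6. Compare each score across groups at each date with Kruskal–Wallis and Dunn's tests. Give affected/examined counts for all findings, and check that replicate tanks agree.

If you report condition factor, K = 100 × weight (g) / fork length (cm)³, check it against your fluid records, since fluid inflates it.

The evidence behind this advice is limited, and the welfare cost of small spots is unknown. Have someone score coded fish so that you can trust any difference you find.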